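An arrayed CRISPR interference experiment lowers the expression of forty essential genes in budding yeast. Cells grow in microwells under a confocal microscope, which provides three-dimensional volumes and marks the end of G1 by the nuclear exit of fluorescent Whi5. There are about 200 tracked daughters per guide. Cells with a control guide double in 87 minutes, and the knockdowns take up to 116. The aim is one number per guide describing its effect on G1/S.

The spread in doubling times, from 87 to 116 minutes, determines which number will work.

Exponential growth at rate μ for a G1 lasting T gives the log gain G = ln(V_exit/V_birth) = μT.

Empirically, daughters doubling in 86–124 minutes have T ≈ f(V_birth), where f decreases with size and barely depends on μ. Let a knockdown add a regulatory shift Δ. At equal birth size,

G_knockdown/G_control = (μ_knockdown/μ_control) × (1 + Δ/f).

Gain thus mixes two effects. For the slowest guide, Δ = 0 gives 0.75, resembling inhibitor loss, while a real delay of f/3 gives 1, resembling no effect. Subtracting durations removes the growth term:

T_knockdown − T_control = Δ.

To hold f fixed, form ten equal-width bins across the overlap of both groups' central 80% of birth volumes. Estimate Δ as the mean of the ten differences in median duration, using daughters with at least 100 minutes of recording after birth. Negative values beyond control replicate scatter suggest that the gene restrains G1/S, and positive ones that it promotes it.

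That knockdowns slow cells as nutrients do remains an assumption. Test whether f stays fixed in controls on carbon sources spanning these rates.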